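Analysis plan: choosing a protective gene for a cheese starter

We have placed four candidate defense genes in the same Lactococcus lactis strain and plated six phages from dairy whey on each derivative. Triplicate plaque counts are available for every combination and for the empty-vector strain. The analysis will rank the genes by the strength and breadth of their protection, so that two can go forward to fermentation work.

A plaque is counted whenever an infection spreads far enough to be seen. A gene can therefore cut progeny per infection severalfold while barely changing the count, and all three replicates will share that blind spot. We will rank nothing until phage multiplication has been measured in broth for all 24 combinations.

After confirming equal growth, we will infect density-matched exponential cultures at 0.005 phage per cell and dose cell-free broth to establish input. Pilot time courses will identify when each control has amplified at least a hundredfold but is still rising. Supernatants taken then will be titered on the defense-free parent.

We will calculate R = final titer / input titer. The primary outcome will be log10(R of control / R of candidate), with its mean and confidence interval from three independent cultures. Genes will be ranked within each phage, with plating efficiencies alongside. Runs with poorly amplified controls will be repeated.

Evidence that broth gives stronger, steadier effects comes from one defense family in enteric bacteria. Our paired measurements will show whether it holds for these genes.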